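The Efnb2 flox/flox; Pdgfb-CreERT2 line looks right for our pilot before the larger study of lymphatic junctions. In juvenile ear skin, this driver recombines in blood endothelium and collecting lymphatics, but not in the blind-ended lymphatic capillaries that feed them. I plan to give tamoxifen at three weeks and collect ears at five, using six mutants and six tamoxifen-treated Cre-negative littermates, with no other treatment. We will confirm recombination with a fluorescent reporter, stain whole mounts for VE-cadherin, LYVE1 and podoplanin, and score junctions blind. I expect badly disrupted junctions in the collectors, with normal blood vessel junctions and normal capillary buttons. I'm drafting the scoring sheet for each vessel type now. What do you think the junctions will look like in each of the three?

Let's start where the gene will actually be deleted. Collectors have continuous zipper junctions, and ephrinB2 signaling through EphB4 helps regulate the cytoskeleton that keeps them stable. Two weeks should allow the protein to turn over, and your reporter will show where Cre was active, so disruption there seems a reasonable expectation.

Blood endothelium will lose it too. But by three weeks much of the sprouting that needs ephrinB2 is over, those junctions have support from mural cells and basement membrane, and you aren't adding an inflammatory challenge. I'd expect them to hold.

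Now, normal capillary buttons need two things: the cells must keep Efnb2, and their surroundings must stay normal. The driver gives you the first, but what gives you the second? These capillaries drain into the very collectors you expect to damage badly. If those leak, or their valves fail, which is plausible because valves also depend on ephrinB2, fluid backs up and capillary flow and pressure change. And buttons aren't permanent. They mature from zippers and can revert when tissue conditions change. In a growing ear, up to two weeks of poor drainage seems long enough for that. Your littermates control for tamoxifen, but a reporter-negative capillary in a mutant is still connected to mutant collectors.

That also affects how you recognize them, since a capillary with zippers could pass for a collector. Your LYVE1 and podoplanin stains, together with the blind ends, let you assign vessel type independently of junction shape.

So I'd expect fragmented, irregular junctions in collectors, essentially normal blood vessel junctions, and, less certainly, secondarily altered capillaries with fewer discrete buttons and more continuous or disorganized VE-cadherin. I'd write the sheet to score capillaries as a real outcome, recording the proportions of button, intermediate, zipper and disrupted junctions.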